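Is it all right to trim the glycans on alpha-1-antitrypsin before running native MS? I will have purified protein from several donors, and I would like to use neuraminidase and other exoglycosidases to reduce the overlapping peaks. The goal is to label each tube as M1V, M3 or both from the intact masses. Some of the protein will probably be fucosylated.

Yes, go ahead. Trimming causes trouble when you want to infer native binding, because it erases the higher ratio of elastase complex to free inhibitor that monofucosylated M1V shows over non-fucosylated M1V. That question requires an untreated aliquot.

You are only identifying variants, and glycosidases that trim the arms leave the amino acid sequence unchanged. M1V and M3 will still differ by 14 Da. Compare peaks of matching glycan composition at high resolution, allow 146 Da for each fucose, and label your tubes from the digested spectra.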